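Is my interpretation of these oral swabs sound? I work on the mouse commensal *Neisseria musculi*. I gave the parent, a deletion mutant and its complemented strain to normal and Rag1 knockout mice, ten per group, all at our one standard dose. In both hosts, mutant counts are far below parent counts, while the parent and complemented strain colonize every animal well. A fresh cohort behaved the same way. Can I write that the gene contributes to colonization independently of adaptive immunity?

Yes, you can. A single dose causes trouble when the mutant matches its parent in immunodeficient animals. A permissive host may allow a weak colonizer to make up the difference at that inoculum, and lower doses are then needed before the match can be interpreted.

Your strains already separate in the Rag1 knockouts. The dose has plainly left the defect visible, so a dilution series would use more mice without being necessary for your claim. You have also repeated the observation and linked it to the gene by complementation.

Go ahead with the ordinary analysis. State the dose and report mean log10 parent count minus mean log10 mutant count for each host, with confidence intervals. Where the mutant falls below detection, present the gap as a lower bound.

Keep your wording as it stands, because the gene could still have an additional role against adaptive responses. Since both hosts received the same inoculum, you can examine that by testing the strain-by-host interaction in the data you already have.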